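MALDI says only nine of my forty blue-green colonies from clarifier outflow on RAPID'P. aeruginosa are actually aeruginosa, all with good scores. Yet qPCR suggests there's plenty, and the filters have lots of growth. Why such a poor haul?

Most likely, you're picking the wrong colour. In effluent, most P. aeruginosa on this agar are brown-tinged, while purely blue or green colonies are mostly other organisms. With good scores, I'd believe the MALDI.

Pick brown and mixed shades too, restreak directly on the same agar for a day at 41.5°C, and send those that regrow blue, green or brown for MALDI. Most false positives fail without the membrane, while almost all P. aeruginosa regrow. Allow for losing roughly a quarter of your picks, though your water may differ.

Other things may contribute:

- Background can break through, especially if the other 31 are mostly P. putida or P. fluorescens relatives. Incubating at 41 to 42°C suppresses many of these, but check colour development with a control strain.
- Crowding hides targets and makes colour and picking unreliable. Filter the equivalent of 10, 1, 0.1 and 0.01 mL, aiming for 20 to 80 total colonies.
- qPCR may overstate what you can grow, because it also detects dead and nonculturable cells. Convert copies to expected cells per filter, since plenty can still be a tiny share of the flora. If the gap is large, test the assay against a few of your false positives.

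Photograph and number colonies before picking so you can learn which appearance confirms. If the brown ones disappoint too, run that dilution series at both your usual temperature and 42°C, reading at about 24 hours. Improvement with dilution points to crowding, and improvement with heat points to selectivity.

Switching to mPA-C is unlikely to help, as its colours are harder to read in effluent. If you only need isolates, enrich in asparagine broth and streak onto cetrimide at 42°C, taking few per enrichment to limit duplicates.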